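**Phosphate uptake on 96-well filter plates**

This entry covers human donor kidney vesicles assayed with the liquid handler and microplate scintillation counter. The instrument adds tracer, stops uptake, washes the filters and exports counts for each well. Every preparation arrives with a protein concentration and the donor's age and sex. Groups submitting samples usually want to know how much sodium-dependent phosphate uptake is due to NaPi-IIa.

1. **Assign every donor vehicle, BAY-767 and LC-1 wells.** BAY-767 isolates NaPi-IIa. Never drop it to save space, because LC-1, although published against NaPi-IIa, also blocks NaPi-IIb/c and alone reads about 20–40 percentage points too high. Mouse reference wells will not reveal this.
2. **Plate each treatment in triplicate in both NaCl and KCl, with 1% DMSO.** These eighteen wells give each treatment its own background.
3. **Set doses using a pilot plate spanning 1 nM to 100 µM.** Neither compound dissolves beyond this range, and a missing plateau may mean incomplete block.
4. **Stop after ten seconds at 25°C and pH 7.4.** Counts reflect rates only while uptake is linear.
5. **Subtract KCl from NaCl counts.** This gives sodium-dependent uptake with vehicle (V), BAY-767 (S) and LC-1 (P).
6. **Report V − S, S − P and P as percentages of V.** These represent NaPi-IIa, NaPi-IIb/c and non-SLC34 transport, respectively.
7. **Flag departures from V ≥ S ≥ P beyond error.** Shares cannot be negative.
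8. **Summarize by age group and sex.** Pooling can conceal differences.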